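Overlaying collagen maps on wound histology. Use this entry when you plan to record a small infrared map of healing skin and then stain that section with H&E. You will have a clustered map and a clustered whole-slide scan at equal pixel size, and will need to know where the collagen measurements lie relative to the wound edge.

Tissue lying on glass can count as agreement under mutual information (MI), and searches can end in empty background.

1. Label background in both images, so mismatches can be counted.
2. At each placement, find the pixel fractions with background in both (b) or only one (m).
3. Maximize restricted mutual information, MI + m·log(1−α) + b·log(1 + αm/b), to discourage tissue–background pairings. Include background in MI, use one logarithm base, and omit the last term if b = 0.
4. Try α = 0 and 0.25 on a few known positions, since an advantage is not established. Keep 0.25 if it finds them.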